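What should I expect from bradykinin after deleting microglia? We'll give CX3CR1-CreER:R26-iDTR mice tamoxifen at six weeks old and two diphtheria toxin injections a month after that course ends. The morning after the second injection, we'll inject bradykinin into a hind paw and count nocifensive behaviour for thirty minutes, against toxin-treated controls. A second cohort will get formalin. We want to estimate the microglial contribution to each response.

Best answer. The familiar objection is that you will kill blood monocytes too, but your month's gap allows unrecombined ones to replace them.

Even so, you are trusting one marker to define a cell type throughout an animal. Excluding the best-known exception leaves any that were never surveyed, and these get counted as the target. Chromatin researchers meet this reasoning error when histone marks lead them to call proteins enhancer-bound, although some actually sit around repressed promoters.

The overlooked cells in your mice are resident macrophages in the dorsal root ganglia, which stay sensitive to the toxin after the gap and can themselves drive pain. Responses may therefore fall, but the next morning's result would probably mix two losses and inflate your estimate. The size of that error is unmeasured.

Fortunately, these macrophages happen to come back faster than microglia. Count the last injection as day 0 and give each stimulus on day 3. Afterwards, stain spinal cord, lumbar ganglia and paw skin from both cohorts. Cell density divided by the control value should be low in the cord and near one elsewhere. Base your claim of selectivity on those ratios, because a formalin effect confined to phase two cannot establish it.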